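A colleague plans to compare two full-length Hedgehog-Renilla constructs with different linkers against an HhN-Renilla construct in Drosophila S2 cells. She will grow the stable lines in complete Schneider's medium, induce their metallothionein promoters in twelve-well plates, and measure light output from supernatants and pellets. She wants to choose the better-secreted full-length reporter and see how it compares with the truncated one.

Add cholesterol concentrate to all three lines at one dose, and keep it there for the whole induction. Overexpressed full-length Hedgehog fusions need cholesterol to cleave themselves, and S2 cells in ordinary medium cannot supply enough. Supplementing raises their cleavage and secretion, while HhN secretion does not rise. As written, the plan would lose mature protein and put both full-length reporters at a disadvantage against HhN.

A workable schedule is five days in complete Schneider's medium containing 4 µL of 250× Gibco cholesterol concentrate per mL, followed by 36 hours in a fresh batch containing 100 µM copper sulfate as well. The five-day pretreatment has no established advantage over starting at induction.

She should also blot the pellets, since some precursor may remain and inflate their luminescence. The processed band lies near 56 kDa, and its share of the two bands is f. If the forms are equally luminescent, dividing the medium-to-lysate ratio by f gives release relative to mature protein. She should then choose her reporter from the supplemented cultures.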